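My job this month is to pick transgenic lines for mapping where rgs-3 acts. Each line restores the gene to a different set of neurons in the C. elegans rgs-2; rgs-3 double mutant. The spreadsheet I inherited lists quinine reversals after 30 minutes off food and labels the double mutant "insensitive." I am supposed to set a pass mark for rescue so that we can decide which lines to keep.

Most people would keep whichever lines reverse most at 30 minutes. But that "insensitive" label may be temporary. Single mutants become hypersensitive around then, while the double takes 45–60 minutes. Restoring rgs-3 should produce something like the rgs-2 single mutant, so rescue should mean an earlier switch. One reading cannot show me that.

First I need curves for wild type, both singles, the double and each line. I'll stagger separate groups for 10, 30, 45 and 60 minutes off food, extending if responses are still rising. Every point gets buffer, 1 mM quinine for hypersensitivity and 10 mM for response failure, with reversal scored within four seconds. I'll use at least 40 animals per condition across three days, and more for gaps under about 20 percentage points.

After subtracting the time-matched wild-type fraction, I'll test the genotype-by-time interaction and keep lines whose curves approach the rgs-2 curve. The expected timings have limited support, so my pass mark will come from our own curves, confirmed with fresh animals.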